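The S94A mutant of the gene regulator YAP is meant to reveal which responses need its partner TEAD. However, the mutation also weakens association with a second partner, SRF. In mammary cells it can therefore abolish responses that actually increase when TEAD is depleted, making TEAD appear essential to them.

The general difficulty is that one part of a protein can serve several functions. A mutant is named for the function its designer wished to remove, and may lack others.

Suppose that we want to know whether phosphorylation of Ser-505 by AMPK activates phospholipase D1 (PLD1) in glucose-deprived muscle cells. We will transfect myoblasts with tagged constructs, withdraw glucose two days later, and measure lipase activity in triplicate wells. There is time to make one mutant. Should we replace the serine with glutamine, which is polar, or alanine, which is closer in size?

This design also trusts one substitution to do one thing. If it does two, their combined effect is assigned to the intended target. Here phosphorylation corresponds to TEAD binding, and ordinary catalysis to the overlooked association with SRF. An enzyme unable to work at all would show no activation, and we would overstate its need for the phosphate.

The analogy cannot select the residue. That depends on a particular fact: alanine at Ser-505 reportedly eliminates basal activity, whereas glutamine prevents phosphorylation and preserves it. The evidence is limited and the reason unknown.

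Make S505Q. Before withdrawing glucose, measure mutant (M), wild type (W) and empty vector (V), with construct expression matched, and confirm that (M − V)/(W − V) is near one. At an untested site, build both substitutions and let that measurement choose.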